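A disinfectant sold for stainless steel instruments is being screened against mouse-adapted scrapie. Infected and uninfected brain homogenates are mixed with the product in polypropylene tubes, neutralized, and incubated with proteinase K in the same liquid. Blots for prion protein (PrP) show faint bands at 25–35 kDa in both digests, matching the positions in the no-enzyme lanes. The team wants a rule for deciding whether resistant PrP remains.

A hasty positive call would mistake undigested protein for resistant PrP. Resistant bands can stay unshifted when PrP is dried onto steel and digested there, but these samples remained in suspension.

The ordinary reasoning therefore holds. Working enzyme destroys normal PrP and trims about 6–8 kDa from the disease-associated form, so a positive requires a core near 19–30 kDa beside an empty uninfected lane. Full-length bands in both digests imply incomplete digestion, possibly from disinfectant carryover. Check the neutralization, repeat the digest and require the shift.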